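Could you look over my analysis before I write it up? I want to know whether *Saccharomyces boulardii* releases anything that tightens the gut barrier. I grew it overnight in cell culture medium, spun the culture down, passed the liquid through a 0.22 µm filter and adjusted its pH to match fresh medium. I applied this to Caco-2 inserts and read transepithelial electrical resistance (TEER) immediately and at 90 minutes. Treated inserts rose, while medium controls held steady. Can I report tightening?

Yes, your readings support tightening. An early TEER rise misleads when live yeast are on the monolayer. For roughly six hours they raise resistance nonspecifically, possibly by piling up on the surface, and can conceal opening junctions. Such experiments need tracer flux instead. Your filter removed the yeast, so resistance is a suitable readout.

Subtract the blank insert, multiply by membrane area, and calculate each insert's change from addition to 90 minutes. Compare those changes with your pH-matched controls across independent replicates, and report the difference as an effect of the supernatant.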